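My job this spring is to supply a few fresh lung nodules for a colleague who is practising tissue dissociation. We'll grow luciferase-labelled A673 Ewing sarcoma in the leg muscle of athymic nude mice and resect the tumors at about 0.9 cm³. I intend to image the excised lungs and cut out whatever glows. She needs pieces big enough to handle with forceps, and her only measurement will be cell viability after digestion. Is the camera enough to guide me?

The case that gives me pause is A673 grown in the muscle of BALB/c nudes. In that host, about half of untreated mice have microscopic lung metastases that show on stained sections and escape imaging. Findings vary from lab to lab, so anyone counting affected mice should compare the two readouts in their own model.

But I am collecting pieces large enough to pick up. In athymic nudes, A673 produces larger metastases that glow in excised lungs, and those are exactly what she wants. If a dark lung holds a tiny deposit, it would be of no use to her, whatever the reason for its darkness. I won't be declaring any mouse free of disease or reporting how often the tumor spreads, so passing over that lung changes nothing in her viability measurement.

The camera is enough. I'll give luciferin, image the lungs promptly after removal, dissect the bright nodules into cold medium and take them straight to her bench.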